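A small head, stretched to fit a standard brain template, ends up with an oversized striatum. I've been reading how this inflates dopamine transporter scores: a fixed quota of the brightest voxels captures only the hot core, potentially hiding disease. So people can differ on a score simply because something irrelevant contributes to it.

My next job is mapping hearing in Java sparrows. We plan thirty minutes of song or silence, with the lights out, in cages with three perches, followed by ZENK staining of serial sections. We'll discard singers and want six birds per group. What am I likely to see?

ZENK is my binding score, and movement could be my head size. It induces the gene around the song nuclei, and half or more of zebra finches can hop during playback without any light. If Java sparrows behave similarly, I'll see an oversized "auditory" map. Unlike head size, though, movement can be provoked by the treatment, so my groups might overlap too little for adjustment afterwards.

I therefore need enough still birds from the outset. An infrared pilot should tell me what share remain awake, quiet and motionless; if it's half, I'll test twelve listeners. I'll have movements tallied blind for the session and the hour before, and fix a cutoff from resting controls before opening a slide box. Only birds under it, in either group, will enter the primary comparison.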